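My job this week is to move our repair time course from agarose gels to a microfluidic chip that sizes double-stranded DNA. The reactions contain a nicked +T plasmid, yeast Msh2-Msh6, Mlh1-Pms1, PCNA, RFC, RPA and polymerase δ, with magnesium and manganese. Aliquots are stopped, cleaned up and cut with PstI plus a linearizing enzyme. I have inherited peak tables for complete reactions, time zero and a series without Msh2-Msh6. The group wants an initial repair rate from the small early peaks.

The chip reports fragment size, so I need to ask whether unrepaired DNA can give the same sizes. It can. PstI nicks the insertion-free strand at a +T site, and if Mlh1-Pms1 has cut the other strand within about five nucleotides, the duplex usually comes apart. Those incisions accumulate during incubation and could pass for a repair rate. Time zero misses them, and so should the series without Msh2-Msh6.

What I need most is a parallel time course in which incision proceeds but synthesis cannot.

1. I'll treat closed, supercoiled substrate with PstI alone and look for nicked circles on agarose, then confirm breakage using oligonucleotide heteroduplexes nicked near the insertion. A C-C substrate would be less susceptible if we can change.

2. I'll split one master mix, including Msh2-Msh6, nucleotides and both metals, giving half polymerase δ and half its storage buffer. I'll start both with DNA and sample at identical times.

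3. Using peak masses, I'll calculate 100 × fragments / (fragments + full-length linear DNA). Summing molarities would count each cleaved molecule twice.

4. At each time I'll subtract the polymerase-free percentage, then fit the early linear portion of the differences. Both raw curves go in the report. The rate is approximate because synthesis may repair some molecules that otherwise score as background.

5. Once, I'll run the polymerase-free mix with endonuclease-dead Mlh1-Pms1. Peaks caused by incision should go away.

6. I'll check mispair dependence with Msh2-Msh6(F337A), which is defective in mispair binding yet still limits strand displacement. Any corrected signal that persists should not be credited to mispair recognition.

The inherited series without Msh2-Msh6 stays out of the subtraction, since polymerase δ may displace strands more freely there and overstate background. Repeating it beside F337A will tell me whether that suppression operates under our conditions.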